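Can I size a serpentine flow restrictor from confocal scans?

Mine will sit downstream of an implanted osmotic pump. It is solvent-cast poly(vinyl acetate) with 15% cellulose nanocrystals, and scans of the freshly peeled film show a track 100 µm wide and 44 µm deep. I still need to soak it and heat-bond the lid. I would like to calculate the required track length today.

Best answer: Calculating now would badly underestimate the resistance, because soaking and bonding leave cast-only channels with just a quarter to half of their depth. Make a new film and, once it is dry, press it on its mold at 90 °C for an hour before cooling and peeling. Press the lid too. Then size the track from bonded cross-sections. Also narrow it to about 50 µm, since even pressed 100 µm channels can collapse after implantation. That width is only lightly validated, so check that your restrictor keeps flowing.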